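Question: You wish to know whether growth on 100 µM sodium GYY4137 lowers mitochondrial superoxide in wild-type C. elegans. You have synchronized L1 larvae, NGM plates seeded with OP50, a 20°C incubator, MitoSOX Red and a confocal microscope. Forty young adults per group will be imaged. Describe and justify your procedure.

Model answer: The measurement relies on an added reporter that must stay functional despite the treatment. Whenever a treatment alters a step in producing a signal, that alteration is liable to be read as biology. For example, ampicillin can make resistant bacteria look dead in an enhancer-assisted viability test, possibly by helping the dye into living cells.

Here the vulnerable step is delivery of working MitoSOX. If the donor compromised it, treated worms would seem to have lost their superoxide. There is qualitative evidence of just this: 100 µM GYY4137 can quench 10 µM MitoSOX on a shared plate, although the chemistry is unresolved.

I would first test vehicle and donor, each with and without dye, on worm-free plates and in buffer containing xanthine and xanthine oxidase. After subtracting the respective dye-free blanks, a donor-to-vehicle ratio reliably below one would indicate interference.

I would then pilot separate staining, which is not yet validated. Worms would grow without dye, receive three M9 washes, and stain in darkness on donor-free 10 µM MitoSOX plates for the shortest workable time. After an hour on plain seeded plates to clear the gut, I would image the terminal pharyngeal bulb at fixed settings.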